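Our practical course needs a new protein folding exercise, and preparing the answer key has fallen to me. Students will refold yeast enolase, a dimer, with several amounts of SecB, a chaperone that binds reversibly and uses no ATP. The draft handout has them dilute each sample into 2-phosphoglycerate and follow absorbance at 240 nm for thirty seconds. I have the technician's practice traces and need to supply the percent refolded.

Thirty seconds worries me. If SecB holds nearly folded subunits, it may keep rebinding them after dilution and postpone dimer formation. The delay would grow with SecB, and students could conclude that it blocks folding simply because they stopped watching too soon.

I will first follow the highest SecB sample for 30–60 minutes, or longer if it keeps speeding up. The class recording time must extend comfortably beyond that lag. Everyone will use the same enzyme concentration and dilution and begin reading at once.

The key will use the steepest sustained straight portion of each curve, wherever it falls. After subtracting the blank slope, I will express each slope as a percentage of the similarly corrected slope for equal native enolase. Because this reaction approaches equilibrium, I need little enough enzyme that product does not slow it first. Failing that, I can only give lower bounds.

I only know of this lag for GAPDH with trigger factor. Before printing, I will check that any lag here grows with SecB and is much shorter than refolding from denaturant.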